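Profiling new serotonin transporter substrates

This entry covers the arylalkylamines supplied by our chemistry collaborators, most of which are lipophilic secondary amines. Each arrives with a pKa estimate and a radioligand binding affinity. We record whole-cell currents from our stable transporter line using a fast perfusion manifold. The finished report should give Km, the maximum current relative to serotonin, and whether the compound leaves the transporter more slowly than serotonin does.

1. Use MES-buffered bath at pH 5.5 from the first cell, with potassium-rich internal solution at pH 7.2. At pH 7.4, neutral amine enters cells and depresses the maximum.

2. Confirm that serotonin's Km remains around 1 µM, to establish acid tolerance.

3. Apply compounds for five seconds at −60 mV. Normalize to 10 µM serotonin to cancel expression differences, then fit I = Imax·C/(Km + C). A downturn suggests continuing accumulation.

4. For decays, use five to ten times Km and exchange directly into 100 µM cocaine at pH 5.5 within 100 ms. Never skip this, because escaping amine can rebind even in acidic buffer.

5. Treat serotonin identically and compare single-exponential rates. Blocker may abolish the difference, revealing rebinding. Equal rates resolve neither off-rate, and only a surviving lag supports slow release or a slow conformational step. Tight binding cannot substitute for this test.

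6. Repeat at tenfold higher concentration, since further slowing suggests residual permeation.

7. Record buffer washouts too. The evidence covers few compounds and laboratories disagree, so verify the blocker's effect for yours.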